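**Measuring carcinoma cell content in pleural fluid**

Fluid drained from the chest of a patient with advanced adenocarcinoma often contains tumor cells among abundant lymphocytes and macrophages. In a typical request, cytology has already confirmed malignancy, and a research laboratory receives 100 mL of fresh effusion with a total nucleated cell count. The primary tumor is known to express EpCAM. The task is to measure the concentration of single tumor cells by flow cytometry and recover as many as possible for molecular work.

The customary approach removes CD45-positive cells with beads or a gate, which risks removing tumor cells too. Carcinoma cells can acquire CD45 from vesicles shed by leukocytes, and some in blood do carry it. How far this extends to effusions is uncertain, so the laboratory should examine the fraction it would otherwise discard.

Leave the specimen undepleted. Stain for EpCAM, DNA, viability and CD45, and use one further channel for a lineage mixture of CD3, CD14, CD16, CD19, CD20 and CD56. Exclude from the mixture any antigen native to the tumor.

Divide live, nucleated, EpCAM-positive singlets by lineage signal first. Keep the entire negative fraction, using CD45 merely to subdivide it. Hold the positive fraction apart, as it may include malignant cells bearing CD3, CD14 or CD16. Candidates with any leukocyte marker need imaging to distinguish them from macrophages and adhering cell pairs, preferably followed by copy-number comparison with the patient's leukocytes.

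Sum the two lineage-negative subsets and the confirmed lineage-positive cells, and divide by the fluid volume processed. List the subsets individually, with backgrounds from benign effusions treated identically.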